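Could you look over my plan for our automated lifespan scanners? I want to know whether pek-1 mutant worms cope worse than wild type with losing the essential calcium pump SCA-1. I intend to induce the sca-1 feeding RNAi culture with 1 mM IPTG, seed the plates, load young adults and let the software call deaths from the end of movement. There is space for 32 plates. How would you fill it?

Give half of that space to cultures induced with 0.25 mM IPTG. Precise death times will help little if the genotypes die together at your chosen dose, and full induction against an essential gene can do that to a sensitive mutant. Adult gcn-2 mutants on rrt-1 RNAi live about a tenth less than wild type at 0.25 mM, whereas at 1 mM the two die about equally early. If that is because gentler induction spares enough of the target for genotype to matter, something similar could happen with sca-1, but it will take your own comparison to tell.

Prepare four cultures: sca-1 RNAi and empty vector, each at 0.25 mM and at 1 mM. Add the IPTG to those concentrations in the liquid, before you seed the plates.

Put both genotypes on each food. That makes eight groups, and four plates of about 25 age-matched adults will give you about 100 worms in each. Load them all in the same session, and spread each group across scanners and positions so that local temperature differences don't follow genotype.

Once the deaths are called, divide each strain's mean lifespan on RNAi by its mean on empty vector at the same dose. This keeps any ordinary lifespan difference from passing as sensitivity. Subtract the mutant's ratio from the wild-type ratio, and compare that gap between doses.

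Look at the curves too. If both fall early and on top of each other at 1 mM, see what 0.25 mM shows before dismissing pek-1. Don't discard the lower dose just because it is also harsh, since a treatment can remove more than two-fifths of wild-type lifespan and still resolve a sensitive mutant.

Book a second run with the same layout, and move the project to 0.25 mM if it separates the strains better both times.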